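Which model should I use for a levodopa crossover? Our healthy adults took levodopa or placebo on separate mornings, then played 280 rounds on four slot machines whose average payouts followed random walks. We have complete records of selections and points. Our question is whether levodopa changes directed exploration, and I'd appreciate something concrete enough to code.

The standard model adds a bonus for repeating the previous selection, but people also repeat older ones. That leftover stickiness resembles disliking uncertainty, so a drug reducing both stickiness and exploration can appear inert.

Instead, update H ← H + α(I − H) for every machine, starting from zero each morning, where I indicates selection. Use logits β(μ + φU + ρH), taking μ from a Kalman filter. Let U count distinct rivals played since that machine, which can match or beat Kalman uncertainty.

Fit hierarchical levodopa effects on φ (your target), β, ρ and logit α. Masking isn't firmly established, so compare estimates with α fixed at one.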